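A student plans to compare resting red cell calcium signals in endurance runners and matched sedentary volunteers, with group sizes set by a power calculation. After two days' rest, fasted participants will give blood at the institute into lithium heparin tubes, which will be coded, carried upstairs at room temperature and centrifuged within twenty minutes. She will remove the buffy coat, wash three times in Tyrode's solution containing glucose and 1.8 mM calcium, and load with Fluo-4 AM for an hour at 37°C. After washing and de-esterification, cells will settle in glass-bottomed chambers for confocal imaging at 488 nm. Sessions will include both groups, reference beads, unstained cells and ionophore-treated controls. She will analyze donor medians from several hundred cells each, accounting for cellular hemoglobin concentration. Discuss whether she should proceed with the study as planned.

Red cells are unusual subjects for calcium imaging, because the usual dye methods assume a nearly transparent cytoplasm and these cells are packed with hemoglobin. Its absorption seriously distorts ultraviolet ratiometric indicators such as Fura-2. Fluo-4, however, is excited at 488 nm and emits near 515 nm, where absorption is much weaker, and the path through a settled cell is only roughly two micrometers. Runners could differ in cellular hemoglobin concentration, but she already accounts for that, and unstained cells will show how much of the dim resting signal is autofluorescence.

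Loading also requires esterase activity and enough ATP to keep the calcium pump running. Red cells retain esterases and make ATP by glycolysis, so Tyrode's solution with glucose should support them through the incubation. They lack organelles that could trap dye, which simplifies interpretation. Heparin leaves extracellular calcium available, prompt handling at room temperature limits storage effects, and removing the buffy coat reduces contamination by brighter leukocytes and platelets. Contact with glass can alter shape and activate mechanosensitive channels, but both groups settle under the same conditions, and donor medians resist occasional activated cells.

Fluo-4 has no internal ratio, so brightness reflects dye content as well as calcium. Runners may have younger circulating cells that load somewhat differently. The ionophore controls should reveal a substantial group difference in loading, while beads and mixed sessions cover instrument drift. She is also comparing calcium signals, which does not require absolute concentrations. A real calcium difference arising from cell age would be part of the biology of runners, and two days of rest should limit the immediate effects of exercise.

I would have her proceed as planned. I am reasonably confident that the main risks particular to red cells are covered by her choice of dye, handling and controls, and that the remaining risk of an optical or loading artifact passing unnoticed as a difference between the groups is low.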